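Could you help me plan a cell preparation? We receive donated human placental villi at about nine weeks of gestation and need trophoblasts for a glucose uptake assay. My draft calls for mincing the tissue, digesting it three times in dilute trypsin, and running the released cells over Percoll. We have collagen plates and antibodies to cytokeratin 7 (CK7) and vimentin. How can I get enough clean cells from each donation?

Pilot eight digests before settling on three. In early rhesus villi, the plentiful, clean trophoblasts can emerge in rounds 4–8, so your draft might discard the best cells with the tissue. That evidence comes from one laboratory, and human villi may behave differently.

1. At 37 °C, digest for 10 minutes in 0.1% trypsin and 10 minutes in 0.2%, without agitation. Follow with six agitated 30-minute rounds in 0.2%.
2. Collect each supernatant separately and add serum to 10%.
3. Pellet, resuspend and filter each fraction, then spin it for 20 minutes on 30%/65% Percoll. Wash the interface cells, plate some on collagen, and freeze some in 10% DMSO.
4. After 24 hours, stain CK7, vimentin and nuclei together. Purity is the percentage of all cells that have CK7 but lack vimentin. CK7 alone would hide double-positive cells, which can dominate early digests.

Build your stock from rounds that reach 90% purity and also yield, attach and thaw well. Let falling yield or a measured rise in vimentin-only cells tell you when to stop.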